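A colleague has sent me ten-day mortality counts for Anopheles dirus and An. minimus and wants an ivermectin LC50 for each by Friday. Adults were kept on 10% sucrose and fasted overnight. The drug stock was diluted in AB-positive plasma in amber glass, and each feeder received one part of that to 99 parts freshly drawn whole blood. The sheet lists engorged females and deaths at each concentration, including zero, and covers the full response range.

What did these mosquitoes actually swallow? When plasma is the meal, ivermectin looks weaker against dirus and stronger against minimus than it does in whole blood, and I would want new feeds before comparing them. Here plasma only carried the drug into a meal that was 99% fresh blood. That is the material we want to know about, so there is nothing to correct. The adults lived on sucrose, which also rules out the raised LC50 that prolonged vitamins can produce.

I'll do the ordinary fit, separately for each species: mortality = b + (1 − b) × C^h / (LC50^h + C^h). C is the final concentration in the feeder, h is the slope, and b is background mortality, estimated with the zero-dose cages included. Engorged females are the denominator.

Then I'll plot the curves over the observed proportions to check the fit and send both LC50s with confidence intervals. My note will state the meal and diet, and say that the values describe these two colonies. Friday should be fine.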